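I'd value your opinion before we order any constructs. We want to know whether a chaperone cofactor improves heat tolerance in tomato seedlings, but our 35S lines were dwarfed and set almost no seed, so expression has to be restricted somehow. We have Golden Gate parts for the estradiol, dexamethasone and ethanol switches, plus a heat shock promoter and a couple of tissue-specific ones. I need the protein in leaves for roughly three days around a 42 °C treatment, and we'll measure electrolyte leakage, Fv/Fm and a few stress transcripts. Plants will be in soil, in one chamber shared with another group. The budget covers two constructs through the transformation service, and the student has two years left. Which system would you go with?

I would use dexamethasone, assuming your parts are pOp6/LhGR. It works in tomato, suits soil-grown plants, and lets you build up protein before the heat. Avoid GVG, which can itself cause growth defects and defence gene expression.

Make the tagged cofactor your first construct and the same switch driving GUS your second, to control for dex and the activator. Request ten or more independent events, and keep two or three that induce well and grow normally uninduced. Testing genotyped T1 seedlings saves a generation.

Start by painting leaves with 20 µM dex in 0.02% Silwet L-77, 24 hours before heating, and repeat daily. Include mock-treated siblings and unheated plants for both constructs. Pilot the timing with a western, including after 42 °C, because GR depends on HSP90 and may behave differently during heat. Before paying for transformation, check both constructs in Nicotiana benthamiana.

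Estradiol is my second choice, though it is better suited to plates or detached leaves. Ethanol vapour could induce your controls and reach your neighbours' plants, while a leaf promoter could bring back the dwarfing. The heat shock promoter is better only if you care mainly about recovery, since the protein arrives late and preheating would itself acclimate the plants.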